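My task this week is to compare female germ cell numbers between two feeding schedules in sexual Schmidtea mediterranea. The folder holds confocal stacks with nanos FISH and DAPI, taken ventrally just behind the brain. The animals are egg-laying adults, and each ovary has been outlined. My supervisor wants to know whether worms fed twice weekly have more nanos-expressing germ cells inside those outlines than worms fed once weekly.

I should count the nanos-positive cells within each ovary and compare the groups using the images as they are. The time to distrust this marker is just after hatching, when the ventral area beside the brain holds many nanos-positive cells that lack piwi-1 and are probably somatic. Counting female germ cells then requires both probes. These worms are laying eggs, however, and within adult ovaries the large majority of nanos-positive cells are germ cells. I have no reason to restain, and applying a hatchling correction would wrongly shrink my numbers.

I will have the filenames coded so that I cannot see the feeding schedule, then work through the sections, marking each nucleus surrounded by nanos signal once. Staying inside the outlines keeps out the ventral yolk progenitors, which also express nanos. Adding the two ovaries gives one value per worm. From those values I will calculate the difference between schedules with a confidence interval, and label the measurement as nanos-positive ovarian germ cells per animal.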